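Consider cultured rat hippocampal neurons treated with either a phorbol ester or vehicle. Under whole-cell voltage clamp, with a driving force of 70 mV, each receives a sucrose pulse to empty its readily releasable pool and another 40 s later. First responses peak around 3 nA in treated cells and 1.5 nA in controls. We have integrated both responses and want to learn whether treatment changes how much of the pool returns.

Measure access resistance just before each pulse, and read the raw charge ratio only as a relative comparison. The reason follows from the circuit.

Synaptic conductance g lies in series with uncompensated resistance R. For nominal driving force V, the current magnitude is I = g(V − IR), so I = gV/(1 + gR).

Complete refilling makes g equal for both pulses. However, sucrose can itself raise R by ΔR, giving

I₂/I₁ = (1 + gR₁)/(1 + gR₂) = 1/(1 + I₁ΔR/V).

Resistance may roughly double, though support for that figure is limited. Going from 7 to 14 MΩ predicts peak ratios of 0.77 with treatment and 0.87 with vehicle, although both pools are full. Charge is usually distorted less, but equal resistance changes clearly need not cancel.

To obtain your own values, step by −5 mV about 100 ms before each pulse, divide by the peak capacitive current, and deduct any resistance compensated.

Rearranging the first equation gives the undistorted current, gV = I/(1 − IR/V). Apply this pointwise, subtract the steady state, integrate, and see whether the treatment effect survives. This is only a sensitivity check, since we assumed linear conductance, clamped dendrites and constant resistance within each pulse.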